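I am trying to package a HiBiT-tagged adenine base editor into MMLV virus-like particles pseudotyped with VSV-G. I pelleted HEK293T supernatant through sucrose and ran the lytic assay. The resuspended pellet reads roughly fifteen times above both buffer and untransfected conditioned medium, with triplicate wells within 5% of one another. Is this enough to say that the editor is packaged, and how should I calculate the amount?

The usual first move is to subtract the medium and consult the standard curve. However, MMLV/VSV-G particles can give lytic signal with no tag present, and your blanks contain no particles. Your whole fifteenfold increase could be background, however closely the wells agree.

1. Alongside tagged particles, make three independent preparations with the same editor lacking HiBiT. Pellet them all identically.
2. Measure each by p30 ELISA.
3. Assay neat, 1:10 and 1:100 samples together with buffer and standards, then subtract buffer.
4. In the linear range, compute S = T − U × (Pt/Pu). Here T and U are tagged and untagged luminescence, and Pt and Pu are their p30 inputs.
5. Use the standard curve only if S is greater than three standard deviations among untagged preparations at that input. If it is not, the editor is undetected above particle background.

Back up a weak positive with a Cas9 immunoblot. To call the editor packaged, you also need protease protection or fractionation. Include untagged particles there too, since background from internal proteins could resemble protected editor.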